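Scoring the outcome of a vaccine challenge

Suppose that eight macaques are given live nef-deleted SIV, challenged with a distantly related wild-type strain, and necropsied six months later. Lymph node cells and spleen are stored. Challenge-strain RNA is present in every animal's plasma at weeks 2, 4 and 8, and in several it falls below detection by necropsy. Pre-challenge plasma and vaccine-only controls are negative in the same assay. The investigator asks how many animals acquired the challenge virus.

Most people would begin by counting animals with confirmed challenge-virus RNA in serial plasma, and here that is correct. All eight were overtly superinfected.

Such a count can fall short when an animal never shows challenge viraemia. Virus might then have entered and been controlled unnoticed, and lymph node T cell responses to challenge-specific Nef, together with tissue staining for wild-type Nef, can help reveal it. In this example, however, every animal was positive on three separate dates. No hidden infection remains to be found, and neither Nef assay could change the count.

Proceed with the ordinary analysis. Verify the extraction and no-template controls, then tabulate each animal's first positive sample, highest measured load and final load. The negative pre-challenge and vaccine-only samples show that the assay is not simply detecting vaccine virus. A rise in anti-p27 titre would add corroboration, although the classification does not require it. Describe animals whose loads later became undetectable as infected with subsequent control of viraemia. Whether vaccination lowered viral load is a separate question that requires unvaccinated controls.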